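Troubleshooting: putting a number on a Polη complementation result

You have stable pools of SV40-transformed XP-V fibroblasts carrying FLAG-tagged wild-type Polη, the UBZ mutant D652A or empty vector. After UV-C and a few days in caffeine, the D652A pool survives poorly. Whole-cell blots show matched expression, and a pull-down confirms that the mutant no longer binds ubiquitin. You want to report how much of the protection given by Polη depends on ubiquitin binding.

These three pools may overstate the requirement. UBZ point mutants can accumulate poorly on chromatin and rescue much worse than a nuclear-targeted protein with no UBZ at all. Neither your blot nor your pull-down would reveal this.

1. Remove the domain outright, which is the most important addition. Express residues 1–511 with a C-terminal nuclear localization signal to replace the native one.
2. Make full-length Polη mutated only in PIP2, the PCNA-binding box near residue 707 that the truncation also loses. Expect roughly normal rescue.
3. Test whether PCNA binding masks a UBZ contribution. Change the conserved hydrophobic residues to alanine in PIP1 (near 443), PIP3 (near 483) and PIP2. Compare this full-length triple mutant with the truncation mutated in PIP1 and PIP3. Poorer rescue by the latter supports a role for the UBZ.
4. Fractionate every pool, with and without UV. Extract with mild detergent, digest the pellet with micrococcal nuclease, and blot the whole-cell, soluble, chromatin and insoluble fractions. Do not substitute foci, since PIP2 mutants lack them yet reach chromatin and rescue.
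5. At comparable expression, find the dose leaving 37% survival for each pool. From these doses, calculate rescue lost as (wild type − construct)/(wild type − vector).

If D652A is depleted from chromatin and rescues worse than the truncation, lost ubiquitin binding cannot explain the gap, because both proteins lack it. Report the truncation's loss minus the PIP2 mutant's loss, and expect a partial contribution. If both designs agree and reach chromatin normally, your original reading is more secure.

The estimate is approximate, since the truncation also loses RAD18-binding, REV1-binding and regulatory sites. The evidence comes from ectopic expression in transformed fibroblasts and short-term assays with caffeine. The cause of the extra defect is unproven, so measure its size in your own cells.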